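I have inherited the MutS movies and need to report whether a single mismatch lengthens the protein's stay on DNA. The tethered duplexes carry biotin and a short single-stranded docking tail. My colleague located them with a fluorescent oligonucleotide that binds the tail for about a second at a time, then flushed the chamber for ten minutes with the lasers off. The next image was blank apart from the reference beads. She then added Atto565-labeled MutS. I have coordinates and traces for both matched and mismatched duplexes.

My first question is what was physically present at each coordinate when MutS arrived. A dye fixed to DNA can attract a protein's label, as has been reported qualitatively for Atto633 with Atto565-Tris-NTA. Those visits would land on the mapped positions and enter my dwell times. Bleaching would leave remnants attached, so with such a construct I would want a restriction site for cutting the dye off after mapping.

These duplexes never had a dye fixed to them, though. The probe leaves within seconds, and the flush lasted ten minutes. Since the lasers were off, the blank image reflects removal. There is no mapping dye left to cut away, and I can use the movies as they are.

I will correct drift from the beads, choose a colocalization radius from the measured offsets, and extract dwell times at the saved coordinates. Empty positions will give me the surface background. Then I will compare survival curves for the two duplexes, allowing for bleaching of the MutS label and for visits cut short by the movie's end.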